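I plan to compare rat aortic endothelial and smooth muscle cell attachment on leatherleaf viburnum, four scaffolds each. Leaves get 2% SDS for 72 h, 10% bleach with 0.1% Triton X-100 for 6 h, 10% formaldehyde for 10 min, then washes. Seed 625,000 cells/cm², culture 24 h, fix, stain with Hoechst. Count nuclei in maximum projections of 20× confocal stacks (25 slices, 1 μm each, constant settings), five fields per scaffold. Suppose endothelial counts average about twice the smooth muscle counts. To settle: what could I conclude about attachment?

Counting depends on nuclei standing out from the leaf. SDS and bleach remove cell contents and chlorophyll, but a tough viburnum leaf is likely to retain lignified veins, hairs and wall phenolics. These emit blue light under the excitation used for Hoechst. Formaldehyde can add background, and nothing here quenches it. Maximum projection then keeps the brightest pixel at any depth, so walls beneath a cell can obscure its nucleus, while small bright structures can be counted as nuclei.

This background could readily rival the stain. Constant settings do not make it cancel: false objects compress a real difference, whereas preferential loss of dimmer nuclei, or elongated ones lying along walls, can create one. Producing a twofold ratio requires smooth muscle nuclei to be detected half as efficiently, which is credible when contrast is poor.

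Seeding density also matters. At 625,000 cells/cm², the input is roughly several monolayers, so counts after 24 h may reflect how tightly each type packs and survives as well as how it adheres.

The result would therefore not establish that endothelial cells attach twice as well, because leaf fluorescence is likely to make the counts unreliable. First image stained, unseeded scaffolds at the same settings. Then use a far-red nuclear stain, or a quencher such as copper sulfate after fixation, confirm that the background is low, and count in individual slices. A difference that persists with clearly resolved nuclei, subconfluent seeding and a wash after a few hours would support better endothelial attachment.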